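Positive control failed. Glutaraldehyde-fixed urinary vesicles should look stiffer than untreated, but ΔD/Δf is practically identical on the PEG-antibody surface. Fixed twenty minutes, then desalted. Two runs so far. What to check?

My best bet is that flow around the tethered vesicles dominates dissipation and hides any stiffening. Glutaraldehyde also mainly crosslinks proteins, so the mechanical change may be small.

- Replot both runs as ΔD against -Δf and compare at equal Δf, since fixation can damage epitopes and reduce capture. Halving the coverage of tethered vesicles raises the ratio by roughly 10%, which could mask slight stiffening.
- Confirm fixation by SDS-PAGE, looking for bands shifting to high molecular weight. If they don't, try fresh 0.5% EM-grade glutaraldehyde for 30 to 60 minutes in PBS, keeping Tris and glycine out until quenching.
- Check for uromodulin and aggregates, which can dominate the signal, and clean up by size exclusion if needed.

Next, compare similarly sized biotinylated beads and liposomes on streptavidin with the same PEG. If those look alike, shorten the linker. If they differ, use that pair as your positive control.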